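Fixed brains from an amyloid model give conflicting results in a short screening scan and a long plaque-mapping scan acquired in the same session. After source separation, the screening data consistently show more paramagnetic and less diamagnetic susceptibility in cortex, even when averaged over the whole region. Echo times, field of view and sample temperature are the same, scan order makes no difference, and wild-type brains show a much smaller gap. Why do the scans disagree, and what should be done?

My best bet is voxel size, assuming the screening scan saves time with a smaller matrix. Fine voxels partly resolve small, mainly diamagnetic plaques, whereas coarse ones dilute them and sample their fields poorly. The diamagnetic estimate can then fall while the paramagnetic one rises, mimicking extra iron. The model may also misassign signal decay from unresolved plaques to iron, though that part is uncertain. Regional averaging can't undo the bias, and wild-types have no plaques to blur.

The shift may depend on your pipeline, but you can check most of this with existing data:

1. Test resolution by cropping the long scan's complex k-space to the screening matrix and rerunning the whole pipeline, with kernel sizes fixed in physical units. If the gap appears in matched regions, you have your cause. Downsampling finished maps won't test this.
2. Test noise by adding it to the cropped data to match the screening SNR, if that is lower. Noise tends to inflate both components, so it fits less well, but more averages would fix it.
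3. Compare TR, flip angle and processing settings, since T1 weighting and regularisation can shift the split. Match any that differ and repeat on one brain.

Use the long scan for quantification and the short one for positioning and sample checks, and compare groups only at matched resolution. Don't pool the scans or apply a single correction factor, because the bias probably grows with plaque load. If time is tight, scan a smaller slab at full resolution. Even those values are estimates, so validate a subset with iron and amyloid stains.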